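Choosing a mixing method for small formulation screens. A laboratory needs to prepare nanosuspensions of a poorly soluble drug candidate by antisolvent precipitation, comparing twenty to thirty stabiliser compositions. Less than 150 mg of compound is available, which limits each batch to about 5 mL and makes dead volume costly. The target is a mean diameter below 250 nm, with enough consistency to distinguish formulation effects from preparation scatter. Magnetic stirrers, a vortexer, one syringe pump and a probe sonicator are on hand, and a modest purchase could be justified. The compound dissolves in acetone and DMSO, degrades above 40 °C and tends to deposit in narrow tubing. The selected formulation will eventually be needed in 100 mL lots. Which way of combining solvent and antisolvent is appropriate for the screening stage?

Use rapid pipette injection into stirred stabiliser solution, which has negligible dead volume and no tubing to foul.

- Start with 0.25 mL of drug at 10 mg/mL in acetone into 4.75 mL at 1,000 rpm. Thirty batches use 75 mg, leaving enough for repeats.
- Fix the vial, bar, temperature and submerged tip position. An electronic pipette is the most useful purchase.
- Run one composition five times to establish scatter, sizing immediately and after 24 hours.
- Evaporate acetone at room temperature. Use DMSO only if solubility demands it, since removal is harder.

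If everything exceeds 250 nm, inject during brief, pulsed sonication on ice. Recheck the finalists in a confined impinging jet mixer before scaling up, watching for deposits and budgeting 50 mg per 100 mL lot.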